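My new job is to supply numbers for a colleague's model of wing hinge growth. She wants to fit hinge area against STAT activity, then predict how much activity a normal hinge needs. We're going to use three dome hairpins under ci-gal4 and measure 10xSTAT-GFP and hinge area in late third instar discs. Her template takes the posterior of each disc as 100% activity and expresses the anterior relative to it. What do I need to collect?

A quick pass through that template would make the remaining anterior activity look too low, and the model could conclude that a hinge gets by on less signalling than it really needs. The posterior won't be at 100%. The pathway represses its own ligand, so anterior dome RNAi increases Unpaired and lifts posterior signalling above normal. Ectopic wing tissue forms there too, which makes it a poor reference for area.

I need driver-only discs grown alongside, matched for stage and imaged without changing settings. For each disc, activity will be background-subtracted anterior hinge GFP divided by the control mean for that region. I'll normalize area likewise, and keep posterior values as their own measurements. Nubbin staining will show where fate has changed.

I also want a condition free of ectopic wing, so I'll drive truncated Dome with ci-gal4 at 25 °C and measure how far the reporter falls, as it's thought to inhibit less strongly. I should expect a smaller anterior hinge. My colleague gets a revised template in which 100% means the matching region of control discs.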